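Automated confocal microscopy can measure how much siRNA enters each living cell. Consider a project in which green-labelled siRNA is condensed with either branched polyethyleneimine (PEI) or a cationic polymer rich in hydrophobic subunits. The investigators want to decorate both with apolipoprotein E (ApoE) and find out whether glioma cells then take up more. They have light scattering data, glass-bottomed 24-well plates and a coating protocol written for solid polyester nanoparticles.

If the borrowed protocol includes a polysorbate 80 precoat, remove that step. These carriers are polyplexes, held together by charge, and the surfactant can eliminate nearly all their uptake. Bench tests give no warning, because inactive particles can remain small, uniform and positive while binding extra ApoE. They may disintegrate in medium, although this is unproven. Less surfactant is no clear solution, as low concentrations can destabilize PEI complexes.

Add the protein directly, as follows.

1. Calculate polymer mass in pg as pmol siRNA × nucleotides per duplex × N/P ratio × mass per protonatable unit. For PEI, use 43 g/mol and begin near N/P 7.
2. Add polymer to siRNA in 10 mM HEPES, pH 7.2, and allow 30 minutes for assembly.
3. Bring ApoE to 12.5 µg/mL and leave for an hour at room temperature. Titrate this provisional concentration against uptake.
4. Expose each well to 50 pmol siRNA in serum-free medium for 24 hours. Give control wells free siRNA or volume-matched uncoated complexes.
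5. Quench external dye with trypan blue and image the live cells at fixed settings. Hydrophobic polymers cling to membranes and otherwise inflate the signal.
6. Pellet a separate batch twice at 12,500 g for 10 minutes, and run SDS-PAGE beside an ApoE standard.

Rank formulations by internal fluorescence, then confirm with knockdown. PEI is likely to gain little and may show no ApoE band with Coomassie stain. A hydrophobic carrier may gain half again or more in uptake, with a smaller improvement in silencing.

These expectations rest on limited evidence, so test any proposed surfactant on cells without ApoE first. Brighter cells also do not establish receptor involvement, which requires a competitor such as receptor-associated protein.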